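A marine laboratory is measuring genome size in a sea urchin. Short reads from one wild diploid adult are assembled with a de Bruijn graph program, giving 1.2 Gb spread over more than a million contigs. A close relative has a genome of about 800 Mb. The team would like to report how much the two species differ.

**1. Why might summing contigs mislead?**

A heterozygous genome that assembles in fragments can come out roughly 50% too long through redundancy, yet still lack real sequence.

**2. How can the team tell?**

They should remap the reads, deduplicate, and compare depth and SNPs per base with predictions from the k-mer spectrum. Shortfalls in both suggest that alleles were assembled apart, whereas local surpluses suggest collapse.

**3. What should follow a shortfall?**

They should reassemble with nearby parameter values and check again, because one small adjustment can cause or cure shattering. Deleting short contigs restores nothing.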